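Agar containing sucrose and magnesium can reveal bacteria that ordinary plates miss. When E. coli is contained by dependence on a cell-wall ingredient, escape mutants are counted as colonies. Ordinary agar undercounts them, probably because fragile escapees burst, so containment looks better than it is.

Gene editors can lose good guide RNAs in a comparable way. A guide that performs poorly with a Cas9 that cuts both DNA strands may work well in a pair making single-strand nicks, possibly because nicking needs only one cutting domain. Each test asks more of a candidate than the real situation does.

**Exercise**

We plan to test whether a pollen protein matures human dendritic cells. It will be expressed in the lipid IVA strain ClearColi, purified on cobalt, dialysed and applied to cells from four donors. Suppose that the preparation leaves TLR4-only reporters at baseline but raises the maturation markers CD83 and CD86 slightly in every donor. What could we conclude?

**Solution**

Purity is being judged by a test with a narrower entry requirement than the experiment has. Such a test reports real activity as absent whenever the extra condition goes unmet. Here, signalling through TLR4 corresponds to surviving on plain agar or cutting both strands. The overlooked positives are bacterial contaminants, probably TLR2-stimulating lipoproteins. We can conclude that the preparation matures the cells, but blaming the pollen protein could be wrong.

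Unlike the earlier cases, this one needs a cleanup as well as a better assay. Polymyxin B resin strongly reduces the contaminating activity even in TLR4-negative material. Mix protein at 1 mg/ml with 200 µl of washed resin per milligram for eight hours at room temperature, then remove the beads, filter and remeasure.

Titrate treated and untreated samples at equal concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Sensitivity to synthetic lipopeptide does not qualify another line, probably because CD14 amplifies the response to these contaminants. Once the working dose matches buffer, repeat the maturation experiment beside an identically processed empty-vector preparation.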